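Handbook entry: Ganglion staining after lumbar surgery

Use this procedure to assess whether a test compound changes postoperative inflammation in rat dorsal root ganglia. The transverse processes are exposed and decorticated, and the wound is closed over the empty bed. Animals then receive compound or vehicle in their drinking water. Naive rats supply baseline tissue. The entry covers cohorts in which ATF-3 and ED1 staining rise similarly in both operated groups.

Implanted collagen soaked only in buffer can attract macrophages to neighboring neural tissue without raising ATF-3 beyond the surgical level.

1. Check the operative record for a carrier, because its presence would prevent attributing the macrophages to surgery. Here the bed is empty and dosing is oral, so the vehicle animals already represent surgery alone.
2. Subtract naive from vehicle ED1 density to estimate the operation's effect.
3. Subtract vehicle from compound density to estimate the treatment's effect.
4. Report the shared increase as a response to surgery. No further control group is needed.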